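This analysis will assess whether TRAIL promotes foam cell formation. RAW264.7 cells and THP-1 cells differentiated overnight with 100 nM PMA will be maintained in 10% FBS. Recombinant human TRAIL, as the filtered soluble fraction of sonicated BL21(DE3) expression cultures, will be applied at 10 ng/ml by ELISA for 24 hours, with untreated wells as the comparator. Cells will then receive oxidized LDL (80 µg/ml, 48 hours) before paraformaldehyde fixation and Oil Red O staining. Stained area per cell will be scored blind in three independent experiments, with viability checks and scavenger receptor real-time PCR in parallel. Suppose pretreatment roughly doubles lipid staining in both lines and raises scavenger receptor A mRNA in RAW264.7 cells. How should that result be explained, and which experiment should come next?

Your TRAIL preparation is crude E. coli lysate, and filtration does not remove endotoxin. As a rough estimate, if TRAIL is 1–10% of soluble protein, dosing 10 ng/ml also delivers 100–1,000 ng/ml of bacterial protein. E. coli contains about a twentieth as much LPS as protein, giving 5–50 ng/ml, or 0.5–5 ng/ml if clarification removes nine tenths.

Macrophages respond to roughly 0.1–1 ng/ml LPS, especially with serum supplying LPS-binding protein, so even the low estimate is active. Bacterial lipoproteins add further stimulation. LPS can increase lipid storage in both lines and induce scavenger receptor A in mouse macrophages, and 24 hours is ample. Untreated wells, viability checks and PCR cannot separate this from a TRAIL effect.

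The likeliest explanation is therefore activation by bacterial contaminants, with any TRAIL contribution unresolved. Next, compare your preparation with equally diluted empty-vector lysate, the same preparation immunodepleted of TRAIL, and purified, active, low-endotoxin TRAIL at 10 ng/ml. Measure endotoxin and include a matched LPS control. I expect the TRAIL-free lysates to reproduce most of the increase. Credit TRAIL only if the clean protein works and a neutralising antibody or DR5-Fc blocks it.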